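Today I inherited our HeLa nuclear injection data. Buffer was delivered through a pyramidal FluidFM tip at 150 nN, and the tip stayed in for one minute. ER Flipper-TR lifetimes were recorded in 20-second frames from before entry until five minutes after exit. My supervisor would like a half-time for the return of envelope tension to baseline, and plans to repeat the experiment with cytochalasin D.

The natural first try is an exponential decay starting at the last frame in contact. But pulling out a pyramid probably stresses the membranes afresh, so I should expect envelope and ER lifetimes to go higher. That half-time would blend a second stimulus with recovery.

Instead, I'll extract the long lifetime by two-exponential reconvolution, with the short one fixed per image, separately for envelope, ER and entry site. For each cell I'll tabulate inserted minus baseline, and first frame after exit minus last frame before it. Any positive exit step gets reported on its own, outside a relaxation fit.

I need untouched cells for drift, plus injected cells with the tip left in for the same total time for creep. Support for the effect is still sparse, so a small pilot should tell me how large and lasting it is here.

Above all, I'll recommend sharpened cylinders of comparable stiffness for the recovery and cytochalasin work, keeping dwell and retraction speed unchanged. They avoid the exit rise and confine the load, whereas pyramids could make the drug look inactive.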